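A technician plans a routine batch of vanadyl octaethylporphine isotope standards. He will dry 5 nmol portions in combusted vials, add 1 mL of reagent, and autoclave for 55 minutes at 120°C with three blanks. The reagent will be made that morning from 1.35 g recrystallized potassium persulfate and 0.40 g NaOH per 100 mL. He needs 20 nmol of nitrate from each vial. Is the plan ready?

The plan allows for no losses, so the reagent must remain effective until digestion ends. Having plenty of oxidant does not ensure this. If its breakdown uses up another ingredient, conditions can deteriorate however small the sample is.

The weights correspond to 0.05 M persulfate and 0.10 M hydroxide, and that much persulfate consumes essentially all of that base. He risks getting far less than 20 nmol, with a δ15N that may not represent the whole pigment. He might then decide that an insoluble metalloporphyrin cannot be digested without ultraviolet pretreatment.

In fact, this dried pigment converts almost quantitatively without irradiation when the same concentration of persulfate is made up in 0.5 M NaOH. The larger reserve of base is probably responsible, although the mechanism has not been demonstrated.

The plan needs one change: he should weigh out 2.0 g NaOH per 100 mL. The 5 nmol portions are correct, at four nitrogen atoms per molecule, and the heating cycle can stay. He should verify the blank-corrected nitrate by chemiluminescence and, if it is low, check the reagent's alkalinity before suspecting solubility.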